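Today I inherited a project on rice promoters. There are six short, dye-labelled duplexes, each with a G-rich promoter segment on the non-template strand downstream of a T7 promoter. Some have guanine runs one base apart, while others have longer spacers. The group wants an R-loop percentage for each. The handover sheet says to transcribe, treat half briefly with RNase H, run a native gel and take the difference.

Taking the difference only works if digestion removes every R-loop. These displaced strands could fold into G-quadruplexes (G4s), and stable ones can confer partial resistance. I could end up undercounting the tightly spaced promoters most and calling that biology. I will take yields from undigested lanes and identify the bands independently.

1. I will transcribe all six for the same recorded time, keeping untranscribed DNA for comparison. I expect a faster R-loop containing a DNA G4 and a slower one containing a DNA:RNA G4.
2. In parallel, I will swap GTP for 1 mM ITP plus 4 mM GMP, which should prevent both bands. A separate swap to 7-deaza-GTP plus GMP should prevent only the slower.
3. For G4-only markers, I will cool each DNA from 95 °C at 1 °C per minute in 100 mM KCl with 40% PEG-200. These should migrate just above duplex.
4. To assess digestion, I will stop a 20 µL reaction with about 1 µM competitor promoter DNA and add 2.5 U RNase H for 5 minutes at 25 °C.
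5. I will quench samples, unheated, with about 10 mM EDTA and 0.08% SDS, which stops bound polymerase from shifting the faster band. They then go on a 10% native polyacrylamide gel at 4 °C for roughly an hour.
6. Exciting the dye directly, I will calculate 100 × (faster + slower) / total DNA in the undigested lane, and list each species too. Resistance gets its own column, as the faster band's lane fraction after digestion divided by that before.

I will hold back bands that persist with ITP or align with the marker. These assignments are indirect, so conflicting controls will mean testing for labelled RNA.

The evidence comes mostly from thymine-loop templates, and other labs' findings are mixed. I will check our rice fragments with digestion time courses at 25 °C and 37 °C alongside the markers.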